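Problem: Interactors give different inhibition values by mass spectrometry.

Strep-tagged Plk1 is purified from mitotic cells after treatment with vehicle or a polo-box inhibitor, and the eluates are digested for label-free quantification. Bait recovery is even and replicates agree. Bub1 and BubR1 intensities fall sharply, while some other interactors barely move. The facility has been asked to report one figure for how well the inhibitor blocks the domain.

Likely cause: The spectrometer records the same decrease whether a protein was competed off or lost its docking phosphate. Cdk1 supplies that phosphate on Bub1 and BubR1, and its activity probably sags when Plk1 is inhibited. Indirect losses can reach a third to upwards of half, including in cultures given nocodazole and okadaic acid. Phosphorylation-independent partners such as β-catenin are also unsuitable reporters.

Remedy: Base the figure on self-primed PBIP1/CENP-U, which co-purifies in its phosphorylated form.

1. Divide PBIP1 intensity by Plk1 intensity in each eluate. Report apparent inhibition as one minus the treated-to-vehicle quotient of those ratios.
2. Purify a resistant bait alongside, first testing its peptide binding and resistance in vitro. F559D suits the allosteric pocket between W410 and F559, whereas other sites need other substitutions. Whatever still drops reflects indirect or off-target action.
3. Immunoblot the starting lysates for shifted PBIP1, because summed peptide intensities conceal dephosphorylation. Treat more briefly if it declines.

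Verification: This behavior has not been seen consistently between labs. Make sure your own PBIP1 signal drops only with wild-type bait.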